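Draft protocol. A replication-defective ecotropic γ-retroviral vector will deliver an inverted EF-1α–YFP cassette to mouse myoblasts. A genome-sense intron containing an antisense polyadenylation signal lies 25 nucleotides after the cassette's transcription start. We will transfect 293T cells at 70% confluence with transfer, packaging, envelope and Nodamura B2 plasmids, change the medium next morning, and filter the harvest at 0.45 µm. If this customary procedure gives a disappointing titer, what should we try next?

Comments. Before adding anything, notice that the procedure both prevents a difficulty and compensates for it. Compensation is useful only while the difficulty persists, but whatever else it disturbs goes on being disturbed. Troubleshooting by strengthening it can then lead further from the solution.

Inverted cassettes normally lose titer through double-stranded RNA, and B2 compensates in part. Your intron already ends the offending transcript early. Under these conditions B2 is a liability to titer, for reasons that are unsettled but may involve binding to the genome during packaging. Reading a poor yield as a need for more suppression would waste preparations while keeping a likely cause in the dish.

The first change should be to remove B2, which is also the better default for this construct. Proceed in this order.

1. Substitute an equal mass of empty plasmid for B2, running at least three pairs against the old mix to measure the difference.
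2. Judge them by titer, using wells under 20% positive. Producers should show almost no YFP even when well transfected.
3. If yield is still low, examine the backbone for splice sites flanking the packaging signal. These could cause missplicing with the intron, so move the cassette into a backbone without them, again omitting B2.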